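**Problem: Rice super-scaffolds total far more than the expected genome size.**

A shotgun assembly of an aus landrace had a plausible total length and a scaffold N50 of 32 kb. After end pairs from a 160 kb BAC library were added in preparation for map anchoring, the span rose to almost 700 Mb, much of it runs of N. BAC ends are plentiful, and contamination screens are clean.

**Likely cause:** The inserts are five times longer than the scaffolds, so pairs jump over neighbors. Several chains form across the same region, each recording the others' sequence as gaps. More BAC ends are not a dependable cure.

**Remedy:** Undo the BAC joins and establish local order first, demanding two pieces of support per join.

1. Exhaust the plasmid pairs, starting with the shortest inserts.
2. Download an independent assembly of a collinear rice cultivar. Even a rough draft spans many of your breaks.
3. Align it to yours at an identity cutoff suited to single-copy divergence, and chain the hits into unique anchors.
4. Connect scaffolds that anchor consecutively on one of its scaffolds. Transfer order, orientation and approximate spacing, but no sequence.
5. Restore the BAC pairs, then anchor to the map.

If no suitable assembly exists, substitute 40 kb fosmid ends for steps 2 to 4.

**Verification:** The span should approach the size estimated from the original scaffolds plus unassembled reads. Check genetic marker order too, because the other cultivar's layout can mask true rearrangements.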